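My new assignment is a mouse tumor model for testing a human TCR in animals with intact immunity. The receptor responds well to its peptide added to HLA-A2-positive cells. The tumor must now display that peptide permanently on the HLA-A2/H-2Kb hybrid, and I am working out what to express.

My instinct is a standard single-chain trimer, but pairing this hybrid with mouse β2m and either Y84A or a disulfide trap can abolish recognition, even by a proven receptor. I will therefore link the peptide to human β2m and a heavy chain that retains Y84 and carries H74L. That is the best-supported starting point, although support is limited and the decisive change is unidentified. Before committing animals, I want specific killing and cytokine release, judged against an irrelevant-peptide trimer, with pulsed targets confirming that my T cells work.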